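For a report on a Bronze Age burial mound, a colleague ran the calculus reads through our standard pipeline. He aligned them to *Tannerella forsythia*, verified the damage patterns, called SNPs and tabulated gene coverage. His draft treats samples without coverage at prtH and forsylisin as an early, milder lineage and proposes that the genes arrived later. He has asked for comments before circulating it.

The draft has not yet shown that these organisms are *T. forsythia*. Its sister species, *Candidatus* Tannerella abscondita, is common in ancient calculus, would pass the same checks and lacks both genes. That species still exists, and both genes occur in ancient *T. forsythia*, which undermines the proposed history.

The gaps alone cannot identify either species, so please revise the analysis from the reads. Produce a separate de novo assembly for each individual, and retain bins with completeness of 50% or more and contamination below 10%. Add isolate and metagenome-derived genomes of all ages from throughout the genus. Delimit species at 95% average nucleotide identity, and confirm them with trees from both universal and species-derived markers.

Next, remap against all the species representatives together, note mixed individuals, and redo the SNP and gene tables by species. If the trend disappears, it reflected which species each sample contained.

Please also remove the word "milder." An organism that lacks known virulence genes has not thereby been shown to cause less disease.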